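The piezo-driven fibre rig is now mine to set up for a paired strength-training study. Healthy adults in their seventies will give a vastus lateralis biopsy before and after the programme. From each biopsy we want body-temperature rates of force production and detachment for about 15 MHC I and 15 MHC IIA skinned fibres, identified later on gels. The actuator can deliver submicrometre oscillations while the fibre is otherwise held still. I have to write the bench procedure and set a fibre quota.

The biggest decision is what to assume about fast fibres at 37°C. Their reputation would have me expect most to fail, and then inflate the quota or cool the bath. Yet damage appears to depend on attachment and movement. With the following steps, both types should withstand roughly three minutes of activation with about 5% excluded.

1. I will fix both ends with dye-marked glutaraldehyde, 1–2 mm apart, and attach fresh T-clips there.
2. My experimental solutions will include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. At a sarcomere length of 2.65 µm, I will activate maximally once at 15°C, relax, and reset that length.
4. I will warm to 37°C in relaxing solution over 1–2 minutes, rezero force, and pass through low-EGTA pre-activating solution.
5. I will record plateau tension in up to four randomly ordered solutions, then repeat the order without relaxing, oscillating by 0.05% of fibre length at 3–200 Hz for about 40 seconds each.
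6. I will fit the complex modulus with Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω), where ω is angular frequency and α = 1/s. A and k describe structural viscoelasticity, B and C are cross-bridge magnitudes, and 2πb and 2πc give my force-production and detachment rates.
7. I will compare tension before and after every sweep, excluding losses over 10% and poor fits.

With roughly 35% MHC I, 55% IIA and 10% hybrids, slow fibres set the quota. Rounding up 15/(0.95 × 0.35) gives 46 per biopsy, or 49 with a 12% allowance.

The supporting evidence is narrow and may overlook preparation breakages, so I will keep every precaution and update the quota from our gels and losses by type and solution. Exclusions clearly above 12% will send me back to fixation and handling. Longer activations, shortening tests, IIX fibres or diseased muscle would need their own pilot.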